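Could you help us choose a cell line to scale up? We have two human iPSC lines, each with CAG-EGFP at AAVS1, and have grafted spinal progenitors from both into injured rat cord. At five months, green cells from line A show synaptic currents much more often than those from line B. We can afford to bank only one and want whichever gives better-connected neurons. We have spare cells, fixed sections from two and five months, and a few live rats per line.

Hold the banking decision until you know what share of each graft you could see. EGFP can be silenced as progenitors turn into neurons, and AAVS1 does not guarantee protection. If line B loses its label as it matures, its best-connected neurons never entered your data. Support for this bias is only qualitative, so test it in both lines.

1. Verify that the starting cells are almost uniformly fluorescent, then differentiate some in dishes and look for loss of signal.

2. Stain your sections for human nuclear antigen and MAP2, with SOX2 and DCX to flag immature cells.

3. Give this step the most care. Outline human neurons with the green channel off, then classify each as bright, dim or negative. Calculate the patchable fraction, f, for every rat. Match native fluorescence to what you see in live slices, because antibody enhancement would inflate f.

4. Ask whether visibility is lower in mature cells, and whether it declines between two and five months.

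5. Calculate p = f × v + (1 − f) × u, where v and u are the proportions of visible and invisible neurons with input. Setting u to zero and then one gives the limits, before sampling error. Hypothetically, f = 0.9 and v = 0.5 put A at 45% to 55%, while f = 0.4 and v = 0.25 put B at 10% to 70%. Either could then be better.

6. Use the remaining rats to record bright, dim and nonfluorescent cells, which supplies u. Fill each with red dye, note its brightness and whether it sits in the core or among host cells, and stain to prove it is a human neuron.

Rank the lines on p, treating rats as replicates. If nearly all neurons remain visible in both, your original comparison stands. Otherwise, label it as covering reporter-positive cells and possibly excluding more mature ones. Dark neurons may still prove immature, and spontaneous currents cannot tell you whether the input comes from host or graft.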